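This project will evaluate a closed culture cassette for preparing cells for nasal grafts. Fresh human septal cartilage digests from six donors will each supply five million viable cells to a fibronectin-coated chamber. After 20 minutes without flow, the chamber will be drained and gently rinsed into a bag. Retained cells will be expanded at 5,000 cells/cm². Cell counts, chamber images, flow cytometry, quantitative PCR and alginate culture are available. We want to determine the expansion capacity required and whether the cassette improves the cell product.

**Capacity.** We will assume that retained cells equal 0.55 times viable input, with a planning range of 35–70%. Each run should therefore retain about 2.75 million cells, and possibly 3.5 million. Dividing by seeding density gives 550–700 cm², so we will provide four T175 flasks per donor, plus flasks for controls. Binding is not specific to progenitors. Planning from articular attachment or progenitor frequency could underestimate the area about fivefold or fiftyfold.

**Yield.** We will subtract the cells in the bag from the input. Losses in tubing inflate this estimate, so we will check it against chamber images. CD49e staining will not be used to predict retention, because it can be scarce even when attachment is high.

**Comparators.** We will reserve unsorted digest before loading and also culture the drained cells. All three populations will be compared within each donor at the same passage.

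**Primary outcome.** Benefit will be judged by the difference between retained and unsorted cells in glycosaminoglycan content after 21 days in alginate, supported by matrix staining. No advantage in matrix or overall growth is established. Higher aggrecan RNA in monolayer will not count as success, since it need not produce more matrix.

**Secondary outcomes.** We will record growth and measure CD44 and CD90 before culture and at first passage. Culture makes most cells positive regardless of selection, so positivity will not be interpreted as enrichment. Because findings conflict on collagen expression and on whether unattached cells are multipotent, every population will undergo type I and II collagen measurement and bone, fat and cartilage differentiation.

**Decision and limits.** Unsorted digest will remain the default unless retention consistently improves matrix. Any progenitor claim will require low-density cloning and sustained proliferation. The evidence is thin and mixed across laboratories, so we will recalibrate capacity after the first runs and report confidence intervals to show whether a modest benefit remains possible.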